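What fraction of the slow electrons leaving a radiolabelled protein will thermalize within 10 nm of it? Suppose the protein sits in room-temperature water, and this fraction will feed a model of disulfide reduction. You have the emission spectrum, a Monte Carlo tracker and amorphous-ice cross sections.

Over a path L, isotropic flights of mean length λ give a mean squared displacement of roughly 2Lλ. Energy loss sets L, so longer elastic flights mean wider spread. Ice's long flights overshoot radiolysis distances, lowering your fraction, and constant rescaling leaves low and high energies poorly fitted.

Start with the better-fitting liquid-derived elastic paths and matching angular distributions, using σ = 1/(nλ) and n = 33.4 nm⁻³. Because labs' results differ, test both datasets against photoinjection distances, radiolysis distances and high-energy ranges. If ice overshoots and liquid fits better, compute the fraction with liquid data.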